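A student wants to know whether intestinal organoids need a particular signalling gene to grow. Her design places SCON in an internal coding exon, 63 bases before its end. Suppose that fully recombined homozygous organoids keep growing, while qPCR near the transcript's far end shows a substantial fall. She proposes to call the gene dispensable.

**What could that verdict get wrong?** It assumes that no working protein remains. The cassette's donor can join the next exon, removing those 63 bases in frame and possibly sparing function.

**How can she tell?** Outcomes vary across labs, so she must test this allele. She should compare qPCR across the host exon's downstream junction with her distant assay, before and after Cre, and sequence RT-PCR products spanning the exon.

**What should she conclude?** With only cassette retention and no protein, her verdict stands. With skipping, she should withhold it and try a site where the loss causes a frameshift and early stop.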